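Brown fat that multiplies its heat output impressively on stimulation looks like tissue in peak condition. If it has been waiting on ice, that impression may be wrong. Chilling lowers the resting output of mouse fat by an unknown mechanism, and the surviving stimulated output then looks larger by comparison.

Chemists can be fooled by cold as well. A fruit extract can seem poor in carotenoid esters, its oiliest pigments, after hours in an instrument's refrigerated rack, probably because they slowly crystallise. What links the cases is a pattern: an unquestioned temperature diminishes one reading and leaves enough intact to allay suspicion.

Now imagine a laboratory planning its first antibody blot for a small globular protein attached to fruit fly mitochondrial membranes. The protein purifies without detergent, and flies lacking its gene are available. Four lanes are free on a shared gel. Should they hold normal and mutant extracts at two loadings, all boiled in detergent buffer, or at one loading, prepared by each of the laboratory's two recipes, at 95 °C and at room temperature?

The first design exposes everything to a single temperature treatment, so any component that cannot withstand it is lost without a witness. Boiling is the counterpart of the ice and the rack, and the target could be the reading that sinks while hardier proteins fill the lane. Doubling the load might merely give two blanks, and the blame would fall on the antibody or on low expression. Unlike the fat, though, these extracts should still be made cold, because the suspect here is heat.

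The second design is better. Boiling in the detergent SDS can obliterate the signal of even a small, readily soluble, membrane-associated protein. Bacterial ComFC is the example, possibly because it clumps, and only a comparison can tell whether the fly protein does likewise. Lyse on ice with protease inhibitors, add reducing sample buffer, and split each extract. Allow one portion 10–15 minutes at room temperature and the other five at 95 °C, load equally, and choose the recipe with the strongest band unique to normal flies.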